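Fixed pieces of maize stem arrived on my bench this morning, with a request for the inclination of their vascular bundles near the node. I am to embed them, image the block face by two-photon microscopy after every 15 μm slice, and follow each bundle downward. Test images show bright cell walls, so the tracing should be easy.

A quick tracing could report straight-down bundles as inclined by nearly 8°, if the planes slipped just 2 μm per slice. The stack would still look seamless, and I don't know how much ours slips.

I'll therefore set the stems in agarose containing 90 μm fluorescent beads. Being spherical, they cannot lean, so movement of their centres between slices exposes the slip. I'll match centres across slices, fit every plane's x and y offset to those movements in one least-squares calculation, weighted by inverse variance with one plane pinned, and subtract before tracing.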